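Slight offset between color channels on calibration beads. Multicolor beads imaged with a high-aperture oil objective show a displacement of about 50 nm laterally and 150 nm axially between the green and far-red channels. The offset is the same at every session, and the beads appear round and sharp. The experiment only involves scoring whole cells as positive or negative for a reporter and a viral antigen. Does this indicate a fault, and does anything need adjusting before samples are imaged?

There is no fault, and nothing needs adjusting. Offsets of about 50 nm laterally and 150 nm axially between green and far-red are normal residual chromatic aberration, even for a well-corrected oil objective. Round, sharp beads and a shift that stays the same between sessions indicate a healthy, stable system.

A cell is typically 10 to 20 µm across, hundreds of times the lateral offset, so the shift cannot change which cell a signal belongs to. Go ahead with the samples, setting positive thresholds from negative controls and keeping acquisition settings constant.

Keep a dated bead stack as a baseline, and revisit the offset in either of these situations:

- If the experiment moves to single-particle colocalization or distances of a few hundred nanometers, register the channels in software using beads imaged under the same conditions.
- If the offset changes noticeably or the beads become smeared, check the oil, coverslip and objective front lens, then ask the facility to look if it persists.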